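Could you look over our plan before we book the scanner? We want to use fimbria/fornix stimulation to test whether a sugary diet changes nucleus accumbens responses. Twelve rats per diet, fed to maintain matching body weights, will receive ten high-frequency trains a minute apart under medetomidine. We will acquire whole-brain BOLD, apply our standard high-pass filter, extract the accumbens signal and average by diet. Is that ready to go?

People will ask whether heavier rats take sedation differently, but your weight matching deals with that. What catches my eye is that you will pool animals after looking only at a downstream readout. If the upstream structure can enter either of two states, the downstream traces may all look alike in shape while coming from different conditions. Their average then depends partly on an unrecorded mixture.

For you, that structure is the hippocampus. Its first response remains elevated in something like half of sessions, probably because of afterdischarges, and those animals still respond differently to much later trains. The accumbens may show no prolonged response to warn you, and your filter could erase it in the hippocampus. I can't tell you the size or direction of any accumbens error, but an uneven mixture could create or mask an apparent diet effect.

Add a hippocampal region to the analysis, normalized to its initial baseline and spared any filtering that removes sustained elevations. Ask a colleague who doesn't know the diets to mark each first response as brief or prolonged, and attach that label to the session's accumbens data. Take one value per rat from trains five to ten, using the 12 seconds before each as baseline, and compare diets within a class. Your controls will give an estimate of how far apart the classes are. Report counts per class and the full-group comparison, as diet might shift the proportions. Before booking, check that about six rats per diet in each class will be enough.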